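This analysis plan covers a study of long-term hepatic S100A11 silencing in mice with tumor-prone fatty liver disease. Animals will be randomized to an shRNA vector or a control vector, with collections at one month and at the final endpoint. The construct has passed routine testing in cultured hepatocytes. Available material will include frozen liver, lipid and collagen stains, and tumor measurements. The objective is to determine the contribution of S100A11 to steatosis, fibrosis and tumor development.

**Rationale.** Specificity will be judged from protein in treated livers. Continued S100A11 suppression can partially deplete S100A10 protein without any warning from qPCR or short culture assays. Since S100A10 loss reduces fibrosis and promotes tumors in steatotic liver, it could enlarge the apparent antifibrotic effect and obscure an antitumor one. The depletion has been described in a single model, without rescue, and will be verified here.

**Measurements.** Both paralogs will be assayed by RT-qPCR and by western blot with paralog-specific antibodies, using the same livers from at least seven or eight mice per group. Assays will be run at both collections because suppression can weaken over time.

**Calculation.** Relative abundance will equal each animal's normalized signal divided by the mean normalized signal of time-matched controls. Lower S100A10 protein with stable mRNA will suggest post-transcriptional loss. A decline in both will prompt investigation of cross-targeting and transcriptional regulation.

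**Conditional groups.** If S100A10 protein declines, an S100A10-only knockdown group will be added, matched for depletion where feasible. Findings on steatosis are mixed across laboratories, so this group will establish the direction in the present model, using a two-sided comparison. Its effect will not be subtracted, because additivity cannot be assumed. Attribution will be tested with an independent S100A11 shRNA and by restoring S100A10 to control abundance during knockdown.

**Outcomes.** Steatosis, fibrosis, tumor number and tumor volume will each be analyzed separately. Unchanged steatosis at one month will not trigger termination, as a response may require several months.

**Reporting.** Effects will be assigned to the knockdown treatment until preservation or restoration of S100A10 is demonstrated. The report will give the steatosis response of any S100A10-only group and state that secondary loss could bias the fat result either way, contribute to reduced fibrosis and counteract a fall in tumor incidence. Similar tumor numbers will not be taken to exclude a role for S100A11 in tumor formation.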